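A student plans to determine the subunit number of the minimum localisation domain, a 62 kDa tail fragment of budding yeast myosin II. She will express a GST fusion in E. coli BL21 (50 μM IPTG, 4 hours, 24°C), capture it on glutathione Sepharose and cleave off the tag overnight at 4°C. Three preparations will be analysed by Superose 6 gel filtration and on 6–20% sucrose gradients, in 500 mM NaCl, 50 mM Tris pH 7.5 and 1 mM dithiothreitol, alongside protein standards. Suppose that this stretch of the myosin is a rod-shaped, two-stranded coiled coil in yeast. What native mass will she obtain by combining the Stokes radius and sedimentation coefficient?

I'll begin with what each measurement senses. Gel filtration responds to hydrodynamic size, so a rod looks much heavier than it is against globular standards. Sedimentation responds to buoyant mass divided by friction, so the same rod looks too light. Multiplying the two cancels the friction: mass in daltons is roughly 4,200 times the Stokes radius in nanometres times the coefficient in Svedbergs.

Could bacteria give her a different assembly from the yeast one? That would require pairing to depend on a yeast partner or modification, or most of the protein to misfold. Long myosin coiled coils generally assemble from sequence alone, and gentle induction favours this. With roughly 540 residues available for pairing, I think failure is unlikely. The 500 mM salt should also preserve the hydrophobic seam while suppressing association into filaments.

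What else could look like a dimer? GST dimerises, but it is cleaved off, and any residual fusion would run near 88 kDa on an SDS gel. Following the 62 kDa band through the fractions excludes it. If the fragment were really an extended monomer, it could still elute early, but it would sediment at only about 2 S and the calculation would return about 62 kDa.

My remaining concern is calibration, since long rods can elute somewhat later than their true Stokes radius predicts, and this one may lie just beyond thyroglobulin at 8.5 nm. I would roughly allow 10–20% error, well short of the twofold error needed to mistake a dimer for a monomer.

I expect her to obtain about 124 kDa, indicating two subunits. As rough estimates, that would come from a Stokes radius of 9–10 nm and a sedimentation coefficient near 3 S, with a frictional ratio approaching 3, as befits a rod.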